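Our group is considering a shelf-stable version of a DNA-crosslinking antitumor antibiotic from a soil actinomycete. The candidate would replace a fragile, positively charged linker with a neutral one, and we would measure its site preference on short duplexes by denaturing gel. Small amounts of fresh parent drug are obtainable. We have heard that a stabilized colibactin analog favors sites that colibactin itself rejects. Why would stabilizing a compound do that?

Start with what makes a band. A molecule must settle at a site and react with both strands. Yield therefore reflects recognition as well as reactivity, and a linker change need not scale every site equally.

Bacterial colibactin at pH 7.4 nearly fails at sites with two central GC pairs, while a mostly cyclized, neutral-linked analog at pH 5 crosslinks them robustly. Colibactin's protonated nitrogen lies near the central adenines. The best bet is that it attracts AT pairs and clashes with guanine, and that removing it lifts the barrier. An outright liking for GC needs something more, perhaps the remaining scaffold, cyclization or acidic, cell-free conditions.

Your antibiotic may behave similarly, and the test follows. Mere weakening preserves site order, so run both compounds on a native site and a rejected one. Saturation hides order, so use subsaturating doses, with vehicle controls. Conditions may shift order, so run the candidate in its own buffer and the parent's. Rank by 100 × crosslinked / (crosslinked + uncrosslinked) within each compound.

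If the orders agree, vary central, reacting and flanking positions and map the reacting bases. Until those match, base targeting claims on fresh parent drug.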